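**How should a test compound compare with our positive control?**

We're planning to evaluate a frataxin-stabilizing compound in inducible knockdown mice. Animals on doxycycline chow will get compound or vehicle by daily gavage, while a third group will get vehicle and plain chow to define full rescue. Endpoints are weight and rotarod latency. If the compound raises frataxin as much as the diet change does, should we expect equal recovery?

**Top answer**

Your benchmark group is excused from an exposure that the treated group must still bear. Such a benchmark can be unreachable if the exposure worsens the disease, even when it is harmless to healthy animals.

In this case the compound has to work in mitochondria whose translation is still inhibited by doxycycline. The plain-chow mice may therefore do better at the same frataxin level, and you might discard a useful compound for falling short. Selective harm to deficient mice hasn't been proved, and not every lab's results fit it, so measure the gap yourself.

A positive control for the protein's effect must restore frataxin while doxycycline continues. Add mice given an AAV with shRNA-resistant frataxin, plus empty-vector partners, all on medicated chow and vehicle. Pilot the dose to approach normal expression without flooding the heart, randomize once deficits appear, and verify protein in nervous tissue, heart and muscle. Rescue isn't guaranteed, but with delivery confirmed, that contrast is the fairer yardstick. Judge the compound against its own vehicle group, and keep withdrawal as a comparison without calling it full rescue.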